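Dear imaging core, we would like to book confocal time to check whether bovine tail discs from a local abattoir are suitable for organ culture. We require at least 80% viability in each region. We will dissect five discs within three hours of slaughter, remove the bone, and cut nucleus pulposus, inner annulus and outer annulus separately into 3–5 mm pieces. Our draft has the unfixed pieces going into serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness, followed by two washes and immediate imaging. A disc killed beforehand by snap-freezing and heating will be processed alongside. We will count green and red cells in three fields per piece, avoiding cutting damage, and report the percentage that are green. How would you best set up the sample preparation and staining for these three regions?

Your three-hour window should preserve most disc cells, which tolerate low oxygen well, and any loss during transport is part of what you want to measure. Serum-free medium keeps serum esterases from cleaving the Calcein AM prematurely, and imaging immediately leaves little time for dye to leak out. Cutting will kill cells at the surfaces, so you are right to count beneath that layer. But will both dyes reach the cells there?

In the highly hydrated nucleus pulposus, an hour is probably enough at the depths we can image. I am less comfortable about the annulus, especially its tightly packed outer lamellae. Calcein AM has to cross that collagen and accumulate inside thin, elongated cells, whose fluorescence must then escape strongly scattering tissue. Living cells below the damaged layer could remain dark while dead nuclei still show as compact red spots.

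Because your denominator is green plus red, those dark cells would vanish from the count. A field with 90 living and 10 dead cells would read 75% if only a third of the living cells showed. Moving toward the surface for better signal would put you back among the cutting damage. Either way, you could reject healthy discs. Your killed disc would not warn you, since it should lack green whether or not Calcein AM gets in.

Smaller pieces would add damaged surface, and longer staining would do nothing about scattering. Loosening the collagen should improve access, although too much digestion could injure living cells or release dead ones. I am fairly confident that the outer annulus is the weak point, but I cannot predict how much digestion it needs.

I would therefore keep your nucleus preparation and give both annulus regions a brief, mild collagenase treatment before staining, including those from the killed disc. First, use a spare disc to compare short digestions with undigested tissue, choosing the shortest that reveals deeper green cells without increasing red ones. Second, add Hoechst throughout, so that nuclei with neither viability signal expose incomplete staining.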